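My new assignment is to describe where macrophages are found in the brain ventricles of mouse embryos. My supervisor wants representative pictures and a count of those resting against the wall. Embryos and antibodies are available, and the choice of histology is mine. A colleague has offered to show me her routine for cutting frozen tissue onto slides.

A slide sounds secure, but it won't keep macrophages on an exposed ventricular surface. Some would vanish and others would shift, so both my pictures and my counts would mislead. Gel can hold them close to where they lived. Starting from an unopened brain in agarose, I'll make vibratome slices half a millimeter thick. Crucially, each gets a second, gentle agarose covering before any staining, and stays inside it through confocal imaging of its interior. Since this is only lightly validated, I'll watch for stripped stretches, clumps and cells settling on the glass.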